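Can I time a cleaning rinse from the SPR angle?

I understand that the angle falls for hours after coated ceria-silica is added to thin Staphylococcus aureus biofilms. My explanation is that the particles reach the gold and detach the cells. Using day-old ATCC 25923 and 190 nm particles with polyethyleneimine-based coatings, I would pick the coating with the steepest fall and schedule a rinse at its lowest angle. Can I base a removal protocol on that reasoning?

Not on that alone. Structural change at the base is the likely reason for the fall, but loosening or partial detachment is only a possible form of that change. The fall also lasts about eight hours with cationic, anionic and near-neutral coatings alike, so it doesn't identify which particles reach the gold.

Minimum reflectivity distinguishes them early, rising only with cationic particles. That probably comes from scattering or absorption by particles at the base, although restructuring could produce it as well.

Fit both quantities from full scans without rescaling depth, subtract their injection values, and correct with a particle-free channel. Follow unrinsed films for 24–48 hours, since a late angle rise supports accumulation. To establish early arrival, image cationic, anionic and particle-free channels hydrated at 3–4 hours, with particle brightness calibrated.

Your rinse needs its own measurement, so rinse treated and untreated films at several times and quantify what remains. Use sustained reflectivity gains to identify strong interaction, and choose the coating and rinse time by the biomass actually removed.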